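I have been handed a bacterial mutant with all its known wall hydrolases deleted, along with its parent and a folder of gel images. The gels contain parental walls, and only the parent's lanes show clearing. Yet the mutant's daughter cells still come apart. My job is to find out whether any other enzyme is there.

My first instinct is to load more protein, but what would make a band? Wall has to leave the gel. A minor enzyme could cut a tightly linked mesh without freeing much, so I need a mesh that gives way sooner.

Should I borrow another strain? Its walls might suit the enzyme even less. I will make a poorly cross-linked derivative of this parent, along the lines of Enterococcus faecalis without its class A penicillin-binding proteins, and check that its muropeptides shift towards monomers.

I will harvest at about OD600 0.3, wash and autoclave. It is tempting to acid-strip everything, but losing wall polymers stops some enzymes while speeding others. I will strip half, rewash, and cast the halves separately at about 0.2% weight/volume. Both gels get supernatants and extracts from the parent and the hydrolase mutant, then 72 hours of renaturation and methylene blue.

With only one enzyme behind this idea, I want parental cells processed identically for comparison. A new band will need mass spectrometry, deletion, complementation and a purified-protein assay. If I see nothing, I can only write "undetected".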